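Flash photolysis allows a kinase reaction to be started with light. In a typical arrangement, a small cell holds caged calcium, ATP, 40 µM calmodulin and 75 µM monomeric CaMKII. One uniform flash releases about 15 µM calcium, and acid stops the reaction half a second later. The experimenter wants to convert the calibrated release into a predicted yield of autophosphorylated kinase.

A quick prediction from equilibrium calmodulin saturation could be two orders of magnitude too high. A brief, limited calcium supply seldom fills both lobes at once, and ignoring binding by partly filled calmodulin offsets the excess only severalfold.

Follow each lobe kinetically, using nine occupancy states on and off the kinase. Conserve calcium, including any recaptured by the cage, and integrate binding, subunit pairing and phosphorylation until the quench. Verify that fully loaded species never exceed one quarter of the available calcium. The gap is a theoretical estimate, so recompute it for your flash.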